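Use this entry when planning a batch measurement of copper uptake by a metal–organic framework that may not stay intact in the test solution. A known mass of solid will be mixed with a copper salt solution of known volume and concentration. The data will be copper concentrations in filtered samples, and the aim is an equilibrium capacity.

Each reading reflects the copper that has left solution minus any that has returned. With an unstable framework, such as ZIF-8 in copper chloride, fast capture can be followed by partial release. An early value can therefore be both repeatable and too high. Outcomes differ across laboratories, so check each system.

1. Prepare triplicates and a blank without sorbent, to measure scatter and unrelated losses.
2. Record pH and copper at roughly 10, 20, 30, 75 and 120 minutes and 24 hours, because only early and late points together reveal a reversal. Filter promptly to end contact.
3. Where copper rises by more than the scatter, refilter a late sample more finely to remove particles. A remaining rise indicates release.
4. Continue until the concentration stops changing. This is the essential step, and timing from another system is no substitute.
5. Apply no standard correction to early values, since dose and pH may alter the outcome.
6. Enter q = (C₀ − C)V/m as capacity, using initial and plateau concentrations, solution volume and initial sorbent mass. Record any peak separately as transient.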